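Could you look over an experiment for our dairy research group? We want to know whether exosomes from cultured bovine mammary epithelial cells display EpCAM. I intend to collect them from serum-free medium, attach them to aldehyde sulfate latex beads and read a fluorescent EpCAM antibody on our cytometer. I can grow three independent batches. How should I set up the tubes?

Most people would begin by comparing EpCAM with an isotype. However, antibodies can pass that comparison on human microparticles whose parent cells lack the target, probably by binding the particles independently of antigen. Expect the same risk in bovine exosomes and check for it.

Your most important tubes will contain exosomes from at least two bovine cell types confirmed to lack EpCAM. A single type sometimes stays clean with an antibody that falsely stains another. Match the harvest, particle amount, coupling and antibody concentration to your mammary samples. Keep the isotype, and add antibody alone and a known positive.

Test the antibody on blocked beads without exosomes too. Glycine plus 5% bovine serum albumin may keep them clean. If they are clean, stain after coupling. If background persists, try staining and washing the exosomes before adding beads, taking the negatives and antibody alone through the same steps.

Call EpCAM detected only if it exceeds every negative across your batches. Otherwise, report no specific staining.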